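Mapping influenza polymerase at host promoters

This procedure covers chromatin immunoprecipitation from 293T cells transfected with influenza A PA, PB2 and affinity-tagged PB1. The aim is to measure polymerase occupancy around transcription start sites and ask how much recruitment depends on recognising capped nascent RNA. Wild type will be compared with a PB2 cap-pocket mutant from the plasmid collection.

1. Select more than one mutant. A published cap-binding defect does not guarantee that everything else works. In at least one influenza A background in 293T cells, F363A builds normal trimers with less than a fifth of the usual associated serine-5-phosphorylated RNA polymerase II (Pol II). These move about four times faster, whereas F404A resembles wild type.

2. Purify wild-type and mutant complexes through PB1 at 42 h after transfection. Process a mock alongside them so that material sticking to the resin is not counted as association.

3. Blot for PB2 and serine-5-phosphorylated Pol II, relative to recovered PB1. Never omit the second antibody. This form of Pol II is concentrated near promoters, so losing contact with it could lower your signal regardless of caps, and the PB2 band would look normal.

4. Replace any mutant that recovers less of either protein. Its occupancy, like its mobility, cannot be interpreted in terms of cap binding alone.

5. Compare the remaining constructs with wild type by direct cap binding and minigenome reporter. There is a strain background in which F404A gives full cap-dependent expression despite its reported defect. Unchanged promoter peaks are uninformative until you know that your construct has lost the function.

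6. If you need another candidate, try H357A/E361A and repeat steps 2 to 5. In the background where F404A stays active, this double mutant assembles and replicates RNA without expressing the reporter, while E361A alone retains about two fifths of expression. Normal Pol II association has yet to be shown for either.

7. Prepare chromatin from wild type, mutant and an untagged control in parallel, saving input samples for normalisation. Commit to sequencing only with a mutant that retains both proteins and has lost both cap binding and cap-dependent transcription.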